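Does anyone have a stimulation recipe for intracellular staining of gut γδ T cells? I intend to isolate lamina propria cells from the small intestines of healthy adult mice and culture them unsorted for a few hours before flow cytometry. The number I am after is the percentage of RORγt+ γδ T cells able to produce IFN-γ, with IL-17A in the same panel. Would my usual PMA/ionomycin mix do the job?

Best answer: Give the suspension IL-23 first. In these preparations, RORγt+ γδ T cells make negligible IFN-γ with PMA/ionomycin alone, and the same goes for anti-CD3. They do produce it when IL-23 comes before PMA/ionomycin, so your usual mix would make capable cells look incapable.

Culture the cells in supplemented RPMI 1640 with 10% FBS and 40 ng/ml IL-23 for 3 hours. Then add PMA to 50 ng/ml, ionomycin to 750 ng/ml and monensin (GolgiStop, 1 μl/ml), and continue for 3.5 hours. Stain for viability and surface markers, fix and permeabilize, and stain RORγt and both cytokines. Count IFN-γ+ events, with and without IL-17A, among live CD45+CD3+TCRγδ+RORγt+ singlets lacking CD4, CD8, CD19 and TCRβ.

IL-12 is the tempting substitute, but at 20 ng/ml on this schedule it reveals fewer producers, chiefly fewer cells making both cytokines. IL-23 raises IL-17 too, so describe your percentages as capacity under this stimulus. Set aside 6.5 hours for culture, and spend the first three on IL-23.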